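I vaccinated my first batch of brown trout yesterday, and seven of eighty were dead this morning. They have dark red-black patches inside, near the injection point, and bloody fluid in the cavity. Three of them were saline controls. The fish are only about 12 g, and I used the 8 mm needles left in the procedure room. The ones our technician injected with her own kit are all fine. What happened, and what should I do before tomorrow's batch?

The needles were almost certainly too long and punctured organs or vessels, causing internal bleeding. Deaths in saline controls point away from the vaccine, and your technician's success implicates needle length, possibly with technique.

Before tomorrow, copy her kit. Fish of 12 g usually need about 3 to 4 mm, just enough to clear the body wall. Inject dye into a few freshly euthanised fish, then open them to confirm free dye and intact organs.

Use fasted, well-anaesthetised fish, and inject on the ventral midline, about one pelvic fin length ahead of the fin bases. Have her watch your first ten, and postpone if you can't get suitable needles.

Report the deaths to your vet or welfare officer today, and check survivors frequently, euthanising any that are moribund.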